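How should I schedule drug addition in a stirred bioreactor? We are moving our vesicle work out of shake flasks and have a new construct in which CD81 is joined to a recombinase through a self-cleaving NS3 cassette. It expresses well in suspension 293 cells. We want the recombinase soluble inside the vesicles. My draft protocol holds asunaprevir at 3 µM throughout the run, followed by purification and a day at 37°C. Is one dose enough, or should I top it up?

Best answer: Leave the drug out of the reactor. Uninhibited NS3 appears to cut slowly enough that some fusion reaches budding vesicles intact and releases its cargo there. Cargo packaged under asunaprevir stays almost entirely attached after purification, and even three warm days add no appreciable release. Changing the vessel or anchor gives you no reason to expect otherwise.

Run serum-free at 37°C and harvest at 48 hours. Isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash, then use the vesicles fresh or freeze them at −80°C. Keep two side flasks, one with 3 µM asunaprevir to mark the intact fusion and one expressing unanchored recombinase to measure passive loading.

Blot for the recombinase and calculate free/(free + fusion). Also compare free signal per particle, since cutting before sorting can leave vesicles poorly loaded. Free cargo should survive proteinase K unless you add detergent.

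The evidence is limited to blots of CD63-anchored Cre in one cell line, so confirm it for CD81 with the side flasks and a warmed aliquot before scaling up.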